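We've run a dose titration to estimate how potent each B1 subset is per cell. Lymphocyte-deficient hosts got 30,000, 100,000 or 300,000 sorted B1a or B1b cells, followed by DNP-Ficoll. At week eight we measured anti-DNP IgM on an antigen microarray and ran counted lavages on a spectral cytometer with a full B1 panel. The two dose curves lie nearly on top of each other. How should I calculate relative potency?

Most people would fit IgM against injected dose and compare the curves, perhaps correcting for total B cell recovery. After eight weeks, however, the injected dose may poorly describe the graft. B1a cells may lose CD5, or stray B1b cells may overtake them. By arithmetic alone, a 3% impurity that expands ten times more than the rest becomes about a quarter of the population. Curves can therefore coincide even when the subsets differ.

Replace dose on your horizontal axis with recovered cells. Define B1 cells independently of CD5, separate them using a controlled CD5 threshold, and obtain two numbers per host by multiplying live lavage yield by each subset's frequency among live cells. See whether the B1a hosts became mixed. Then relate the anti-DNP signal to each number, looking within graft type and dose, since larger doses may raise everything together. Try total B1 number as a rival explanation.

If the grafts are mixed, report these associations and withhold the potency ratio. Not every lab sees such mixing and the evidence is modest, so verify it before abandoning your curves.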